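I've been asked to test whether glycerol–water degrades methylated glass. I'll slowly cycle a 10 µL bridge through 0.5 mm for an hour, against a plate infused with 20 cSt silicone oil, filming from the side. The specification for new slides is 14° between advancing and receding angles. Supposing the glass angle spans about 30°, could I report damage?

My test would expose the sample to a second liquid, since one wall carries a mobile lubricant. Such films can travel over a drop. On a surface they wet incompletely, they probably bunch up at the drop's edge and anchor it.

So oil could produce my supposed sign of damage, and I'd condemn a good coating. In this system, transferred oil roughly doubles the glass's range and erases its plateaus. The infused end does the sliding, while the glass end mostly changes angle. A 30° span is what I should expect anyway.

I'll confirm transfer with dyed oil, and cycle a sessile drop's volume on a new slide before and after oil reaches it, which should show widening without any ageing. For the durability question, I'll soak separate slides in oil-free glycerol–water and compare their angles with those of unsoaked ones.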